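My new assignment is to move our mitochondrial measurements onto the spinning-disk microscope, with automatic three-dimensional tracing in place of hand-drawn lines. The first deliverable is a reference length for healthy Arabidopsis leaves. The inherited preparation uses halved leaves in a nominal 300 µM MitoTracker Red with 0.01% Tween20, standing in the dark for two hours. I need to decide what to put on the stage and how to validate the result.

My first instinct is to check the software against hand tracing and then run replicate plates. Both checks could pass while the reference was wrong. This preparation yields longer mitochondria than unstained reporter leaves do, and the leaves go through it before they reach any microscope. Faster optics and better tracing will faithfully record the inflated lengths, plate after plate.

So the sample has to change. I will get plants expressing a matrix marker such as SHMT-roGFP2 and leave them unstained. Dropping just the dye would be an unsafe shortcut, because the hours underwater are also a possible cause, and neither explanation has been tested.

The practical constraint is speed. I will set exposure and stack depth on a spare leaf beforehand. Then I will cut each measurement leaf, mount it directly and finish its stacks in under four minutes. Loading a whole plate at once is out, because the later wells would be soaking while they waited.

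I will tune the tracing on these fresh reporter images and take the reference length from them.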